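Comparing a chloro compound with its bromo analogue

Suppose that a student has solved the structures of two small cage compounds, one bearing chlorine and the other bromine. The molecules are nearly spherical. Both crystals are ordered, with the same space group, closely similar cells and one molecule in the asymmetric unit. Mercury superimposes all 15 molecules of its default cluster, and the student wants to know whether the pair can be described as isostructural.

An overlay of this kind arises when the program takes a central molecule and its nearest neighbours from one crystal and seeks the same arrangement in the other. What the cluster samples therefore depends on molecular shape.

Around a long rod or a flat plate, those neighbours may all occupy one double layer, and they can match although successive double layers stack differently. Such compounds call for 20 to 30 molecules, together with an XPac comparison inspected to ensure that its 3-D construct does not skip alternate molecules.

These cages, however, are nearly spherical. Fourteen neighbours surround the central molecule on all sides, so the default cluster already tests the packing in every direction. No intervening molecules have been passed over, since the whole cluster matches, and the similar cells agree with that reading.

The student should accept the usual result and describe the crystals as isostructural. The write-up should state that 15 of 15 molecules overlaid, with the root-mean-square deviation and the atoms and tolerances used.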